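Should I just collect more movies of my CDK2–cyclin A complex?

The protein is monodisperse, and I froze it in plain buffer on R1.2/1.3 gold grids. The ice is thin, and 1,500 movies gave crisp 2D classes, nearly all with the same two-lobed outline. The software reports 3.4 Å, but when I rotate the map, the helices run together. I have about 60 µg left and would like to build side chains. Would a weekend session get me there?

Best answer: Probably not. Matching classes and a smeared map indicate preferred orientation, so more movies will mostly repeat one view. Tilting that view by θ samples a fraction sin θ of Fourier space, only half at 30°. Detergent often demands several times more protein.

Refreeze with a short, lysine-rich cryo-EM additive peptide. The established example has 21 residues and resembles the cyclin B1 amino terminus.

Dilute your complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add 200 µM peptide on ice, saving an aliquot without it. Put 4 µL on plasma-cleaned gold grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.

Before booking the weekend, refine at least 500 movies per condition in 3D and compare angular distributions and directional resolution. Proceed only if coverage is broad and the streaks are gone. Maps near 2.3 Å are possible with a large collection, but experience with this additive is limited, so your control matters.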